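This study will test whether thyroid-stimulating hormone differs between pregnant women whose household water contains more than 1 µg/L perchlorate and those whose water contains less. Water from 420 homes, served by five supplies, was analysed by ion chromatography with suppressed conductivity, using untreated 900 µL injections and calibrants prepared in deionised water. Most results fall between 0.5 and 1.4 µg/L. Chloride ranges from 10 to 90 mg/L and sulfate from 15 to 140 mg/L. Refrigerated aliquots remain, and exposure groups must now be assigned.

Exposure groups will not be assigned from the raw readings. In large injections, common anions produce a tail that distorts the perchlorate peak, and results near 1 µg/L can be a third to a half too low despite excellent precision. Exposed women would enter the comparison group, probably most often in mineral-rich supplies, which could obscure an association or entangle it with location.

1. Recovery will be determined for each supply. Published experience is inconsistent, so no borrowed factor will be treated as final. The laboratory will measure major anions, spike comparable perchlorate-free waters at 1 and 5 µg/L, and inject 900 µL and two smaller volumes. Recovery equals the spiked response divided by the response of an equal standard in reagent water.

2. Provisional exposure will equal the reading divided by recovery for the corresponding matrix, volume and level. A recovery of 65%, for example, would make readings above 0.65 µg/L probable exceedances. High spikes and standard additions will not supply this factor, because they can understate the loss at the cutoff.

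3. Retained aliquots will be rerun at a volume giving 85–115% recovery and adequate sensitivity. If none qualifies, samples will be diluted where concentration permits. The rest will pass through barium/silver/hydrogen-form cartridges, prerinsed with 15 mL of water and loaded at 2 mL/min or less, with the first 6 mL discarded. Calcium chloride will be added where calcium is low or unknown. Resolution from adjacent peaks must reach 1.3.

4. Blanks and low spikes will receive identical treatment. Because this cleanup ordinarily supports a reporting limit near 1.5 µg/L, its use at our cutoff will require separate validation.

5. Borderline homes will be confirmed by mass spectrometry or matrix-matched calibration before hormone data are linked. The primary comparison will use these final assignments, and a sensitivity analysis will exclude homes that remain unconfirmed.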